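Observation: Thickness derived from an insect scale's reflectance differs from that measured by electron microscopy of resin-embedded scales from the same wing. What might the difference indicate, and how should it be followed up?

The difference most likely reflects bias in one or both methods, or sampling of different scales, so it need not indicate anything biological. A gap of 5 to 10% is unsurprising. Its direction and consistency are the best clues to the cause.

First check that like is being compared with like. Cover and ground scales can differ, and thickness varies along a single scale. Reflectance usually reports the lower lamina averaged over a spot, whereas a section samples one thin slice. Scatter without a consistent direction points to sampling.

If electron microscopy gives larger and more variable values, suspect oblique sectioning. A cut 20 degrees from perpendicular adds about 6%, and one at 30 degrees adds 15%, so favour sections where both boundaries are sharp. Resin swelling can also add thickness. Consistently smaller values can come from shrinkage during processing or under the beam, or a poorly stained surface layer being missed. Check the magnification calibration as well.

On the optical side, reflectance measures thickness multiplied by refractive index. Assuming 1.56 for a melanised lamina with a higher index overestimates thickness, while ignoring the oblique rays from a high aperture objective underestimates it. In butterflies, a single lower lamina can also reflect further to the red than an ideal film, putting the optical value about 20 to 25 nm above even a sound section. The cause is unknown and the offset does not appear in every species or setup, so check for it with paired measurements. A very large discrepancy suggests the wrong interference order. Refit from a range of starting thicknesses, and overlay the spectrum predicted from the section thickness on the measured one. A modest wavelength shift suggests a scaling error or offset, while a different shape suggests the wrong order or an incomplete model.

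The best follow-up is a paired measurement on five to ten scales spanning a range of thicknesses. Record spectra from the underside at low aperture, photograph the spots, and section those same places without embedding, using FIB-SEM or, more cheaply, a fracture viewed edge-on. Agreement with the optical values implicates the embedding, sectioning or original sampling, whereas agreement with the resin values implicates the optical model. If a steady offset remains, use it as a calibration and test it on further scales. Until then, report both with their uncertainties. A consistent bias will usually leave comparisons between similarly pigmented groups intact.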